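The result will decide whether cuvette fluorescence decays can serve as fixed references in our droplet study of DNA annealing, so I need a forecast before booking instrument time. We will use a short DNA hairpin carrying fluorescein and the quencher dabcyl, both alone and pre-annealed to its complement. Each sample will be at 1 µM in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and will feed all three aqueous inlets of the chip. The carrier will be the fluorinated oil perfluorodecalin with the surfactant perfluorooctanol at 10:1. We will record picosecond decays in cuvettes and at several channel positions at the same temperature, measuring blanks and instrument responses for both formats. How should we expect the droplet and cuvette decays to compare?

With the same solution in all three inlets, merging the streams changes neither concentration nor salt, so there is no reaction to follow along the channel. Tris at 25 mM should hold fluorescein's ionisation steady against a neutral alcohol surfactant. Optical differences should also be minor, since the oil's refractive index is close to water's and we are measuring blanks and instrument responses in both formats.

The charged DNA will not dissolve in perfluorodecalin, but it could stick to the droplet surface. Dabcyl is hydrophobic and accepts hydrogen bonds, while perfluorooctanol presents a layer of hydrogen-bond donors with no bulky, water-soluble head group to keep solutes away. So we need to ask whether such contacts actually disturb the dyes at our ionic strength. I could argue that salt lets DNA approach the surface, or equally that it tightens the stem and keeps the labels together. Neither argument earns a forecast.

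What settles it is a result measured in these droplets, which first principles would not supply. With perfluorodecalin and perfluorooctanol, it is low-salt buffer that alters a labelled hairpin's decay, and the alteration disappears at 150 mM NaCl without any aqueous detergent. Why this happens remains uncertain, and the evidence is too thin to extend to other dyes or oils. Here, though, the dye pair, carrier and salt all fit, and no inlet dilutes the buffer.

My forecast is that the hairpin and annealed duplex will each give essentially the same decay in both formats and at every channel position. We should book the instrument and proceed with cuvette references. A shared fit to our planned measurements is a sufficient check, and I am fairly confident it will pass.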